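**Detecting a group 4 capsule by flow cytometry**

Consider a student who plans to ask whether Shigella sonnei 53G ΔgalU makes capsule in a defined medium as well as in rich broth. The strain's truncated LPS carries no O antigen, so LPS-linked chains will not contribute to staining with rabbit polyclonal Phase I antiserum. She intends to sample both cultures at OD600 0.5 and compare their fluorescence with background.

The outcome depends chiefly on what happens before the first wash. Because Phase I polysaccharide has free amino groups, which react with formaldehyde, live staining seems the safer choice. In this strain, however, live cells yield a faint and irregular signal that could be mistaken for a medium's failure to support capsule. Formalin-fixed cells stain intensely without losing specificity. Retention of loose capsule is one possible reason, and access to periplasmic polymer is another.

Harvested cells are therefore diluted to 2 × 10^7 CFU/mL in 0.5% formalin in PBS and agitated overnight at room temperature. They are then washed, exposed to antiserum (1:5000, one hour, 4°C), washed in PBS with 1% BSA, and labeled with fluorescent secondary (one hour, on ice). A further wash precedes post-fixation in 4% formalin in PBS (20 minutes, on ice), which by itself cannot rescue live staining. Results are expressed as mean fluorescence less the secondary-only value, alongside polymer-negative and unrelated-serum controls. The student should fix both cultures at harvest and base her comparison on those cells.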